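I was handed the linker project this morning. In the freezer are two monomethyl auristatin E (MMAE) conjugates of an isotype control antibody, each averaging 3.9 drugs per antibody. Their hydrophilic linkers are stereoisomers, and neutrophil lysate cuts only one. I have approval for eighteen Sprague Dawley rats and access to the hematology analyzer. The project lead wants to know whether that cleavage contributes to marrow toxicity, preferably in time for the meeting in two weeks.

An answer rushed out for that meeting could wrongly clear cleavage. I would be reading the first week's counts, which seem to depend mainly on hydrophobicity, and my isomers should be alike in that respect. Damage from cleavage apparently needs repeated exposure to show. I will ask for a month.

First I need to verify that plasma binding really matches. Then I will assign six rats each to vehicle and the two isomers, dosing 10 mg/kg intravenously on days 1, 8, 15 and 22. I want neutrophils and reticulocytes before the second and fourth injections and on day 28, plus plasma for antibody exposure and free MMAE. Sternum and femur go to histology on day 29.

I am naming the late difference between isomers as primary now. If day 8 is quiet, I keep going at the same dose. If it shows a wide gap, I recheck binding and clearance. The acute versus cumulative distinction is provisional, but my early and late samples will show whether it holds here.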